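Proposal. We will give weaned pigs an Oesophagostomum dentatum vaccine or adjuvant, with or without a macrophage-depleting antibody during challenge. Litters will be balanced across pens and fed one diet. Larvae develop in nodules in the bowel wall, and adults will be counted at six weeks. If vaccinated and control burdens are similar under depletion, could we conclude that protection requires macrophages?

Review. You are removing cells that may keep the host alive as well as control the parasite. When a treatment affects who reaches the endpoint, selection can masquerade as biology. Should larval emergence kill your most heavily infected depleted controls, the remainder would resemble vaccinated pigs, and a working vaccine would appear to fail.

This is only a suspicion in pigs. However, unvaccinated mice lacking the monocyte receptor CCR2 can die with gut bleeding, by an unknown mechanism, 7–9 days after 200 Heligmosomoides polygyrus larvae, whereas vaccinated knockouts survive and clear infection.

Please pilot depletion in a few unvaccinated, vaccinated and uninfected pigs, with humane endpoints and close observation around emergence. If losses occur, add matched sampling before that stage. Report survival with the burdens, and rest your claim on the difference between the two vaccinated groups, provided both remain largely intact.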